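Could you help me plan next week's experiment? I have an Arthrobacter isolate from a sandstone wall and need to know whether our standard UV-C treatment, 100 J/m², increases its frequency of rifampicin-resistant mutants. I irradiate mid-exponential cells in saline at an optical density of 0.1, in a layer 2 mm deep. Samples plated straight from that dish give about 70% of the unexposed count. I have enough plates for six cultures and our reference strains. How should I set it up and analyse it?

The standard design compares one dose with an unexposed control, and its weakness is that the dose may be too harsh. When nearly all cells die, induced mutants can be lost with them, while regrowth makes the culture look healthy. Sensitive strains therefore need much lower doses before a negative means anything.

Your isolate keeps about 70% viability, measured immediately in the suspension you will use. Excessive killing is not a concern here, so go ahead with the single dose.

1. Grow six independent cultures to mid-exponential phase, and prepare each in saline at your usual density and depth. Changing those conditions would change the dose the cells receive.
2. Split each suspension. Give one half 100 J/m², and handle the other identically without UV.
3. Plate dilutions of both halves straight away, so you have that day's survival to report.
4. Transfer equal volumes into fresh medium and grow them overnight in the dark.
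5. Plate on rifampicin agar and plain agar. After correcting for dilution and volume, divide resistant cells by total viable cells for each sample.
6. Calculate induction as the median exposed frequency divided by the median unexposed frequency. Compare the paired halves with a Wilcoxon signed-rank test. Six pairs give limited power, so show the individual values too.
7. Process your reference strains alongside. Ideally, include one with the mutagenic polymerase Pol V that is known to respond at this dose, and one without it.

Report the ratio together with dose and survival. A clear increase answers your question, although it need not be the largest response the isolate can give. If you see none, say that this treatment produced no detectable increase despite good survival. That conclusion applies to the treatment you asked about, since a tolerant organism might respond to a larger dose. Neither outcome identifies the isolate's polymerases, which would take genetic work.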